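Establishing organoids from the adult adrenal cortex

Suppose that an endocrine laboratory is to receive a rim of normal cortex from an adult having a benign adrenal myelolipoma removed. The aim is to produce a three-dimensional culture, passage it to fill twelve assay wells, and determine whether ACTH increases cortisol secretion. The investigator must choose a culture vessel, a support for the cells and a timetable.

The appropriate format is matrix-free suspension. Although Matrigel is the customary support for epithelial organoids, adult human adrenocortical cells embedded in it adopt adherent growth, and the majority are lost on subculture. Unattached cells instead organise themselves into passageable organoids. These consist chiefly of NR5A1-positive, CYP11B1-positive cells and increase their cortisol secretion under ACTH.

Attachment is prevented by treating 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature, followed by two PBS washes. Tissue fragments of 2–5 mm³ are digested in 500 µL collagenase I (1,000 U/mL) for 30 minutes at 37°C. The digest is quenched with 10% FBS, passed through a 70 µm filter and seeded at 30,000 cells per well.

The organoid medium includes R-spondin1, together with WNT3A and EGF for initial growth and FGF2, FGF7 and FGF10 for structural integrity. It is renewed every 3 days for up to 10 days.

Proliferation declines markedly after about the third passage. The investigator should therefore grow the whole preparation without matrix and fill the twelve assay wells by passage three.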